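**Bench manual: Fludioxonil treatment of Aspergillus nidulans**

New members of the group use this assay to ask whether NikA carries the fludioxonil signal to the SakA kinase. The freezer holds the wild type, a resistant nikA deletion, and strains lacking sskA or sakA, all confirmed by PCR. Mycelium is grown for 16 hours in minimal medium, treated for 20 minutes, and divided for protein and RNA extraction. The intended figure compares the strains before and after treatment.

1. **Titrate against growth inhibition.** Estimate the wild-type IC90, the concentration reducing growth by 90%, then give wild type and the nikA mutant vehicle and about 1, 10 and 100 times that amount. Even resistant mutants can signal when excess drug bypasses the sensor, so one high dose can mislead. Plate estimates are approximate for liquid.

2. **Assess dependence at the lowest clearly activating doses.** Report the range where only wild type responds. Partial mutant induction above it does not cancel that dependence.

3. **Read phosphorylation and transcripts against two controls.** Use the strain's own vehicle sample and untreated wild type, because resting levels can differ.

4. **Apply osmotic shock to nonresponders.** Activation shows that the pathway remains functional.

5. **Run sskA and sakA deletions at the top dose.** Lost induction suggests that any bypass enters at or above SskA.

6. **Record growth separately.** Signaling does not reliably predict sensitivity.

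7. **Repeat after changing medium, age or timing.** Bypass around a hundredfold excess rests on limited evidence, and the boundary can move.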